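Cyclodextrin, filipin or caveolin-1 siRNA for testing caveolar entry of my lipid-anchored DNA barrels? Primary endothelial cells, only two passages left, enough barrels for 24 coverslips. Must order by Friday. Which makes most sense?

Order caveolin-1 siRNA. Cyclodextrin extracts cholesterol and filipin binds it, so either could change how your lipid anchors insert, and reduced uptake would tell you little about caveolae.

Get a validated pool, a non-targeting control, a caveolin-1 antibody and a reagent suited to primary endothelium, such as RNAiMAX. At the next passage, try 10 and 25 nM siRNA and blot at 48 and 72 hours, aiming for at least 70% knockdown. This costs no barrels and leaves the final passage for the experiment. Freeze spare cells now if you can.

I'd split the 24 coverslips into two siRNAs, two time points and duplicates across three separate transfections. Fix one set straight after cold binding and the other after about 30 to 60 minutes at 37°C. Distinguish surface from internal barrels and express uptake relative to initial binding, since knockdown can also alter membrane lipids. Co-stain for caveolin-1 to identify cells that escaped knockdown, checking that permeabilisation preserves the barrel signal. Transferrin on barrel-free coverslips will show whether clathrin uptake is intact.

If lipid transfection fails, try electroporation. If the siRNA cannot arrive in time, filipin is the better fallback, at around 1 µg/mL for 30 minutes after anchoring, but it supports only a claim of cholesterol dependence.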